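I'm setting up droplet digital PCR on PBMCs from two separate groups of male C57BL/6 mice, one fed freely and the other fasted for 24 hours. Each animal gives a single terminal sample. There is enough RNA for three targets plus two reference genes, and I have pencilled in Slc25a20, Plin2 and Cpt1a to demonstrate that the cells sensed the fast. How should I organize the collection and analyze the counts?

Give your three target slots to Srebf1, Insig1 and Scd1, and look for fewer copies after fasting. Reduced insulin suppresses this SREBP-1 pathway in mouse PBMCs. The PPARα targets you pencilled in mark fasting in human cells, but in mice at 24 hours you should expect Plin2 to drop and the other two to show no convincing increase. Counting droplets will not alter that biology.

1. Try the probes on a few samples per group first. The evidence is sparse and inconsistent between labs, so check the direction and that fed counts comfortably exceed background.
2. Collect both groups two hours after lights-on, making sure the controls have eaten.
3. Confirm lower glucose and insulin, approximately 1 mM β-hydroxybutyrate and around 13% weight loss in the fasted animals.
4. Divide each target concentration by the geometric mean of the two reference concentrations. Then divide the fasted group mean by the fed group mean, expecting a ratio below one for every target.

If the ratios stay near one despite a verified fast, investigate control feeding, sensitivity and cell proportions.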